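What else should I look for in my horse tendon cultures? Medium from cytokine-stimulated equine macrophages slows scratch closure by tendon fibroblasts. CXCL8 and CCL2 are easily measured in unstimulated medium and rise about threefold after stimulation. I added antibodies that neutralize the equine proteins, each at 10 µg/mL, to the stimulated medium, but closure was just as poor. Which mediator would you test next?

A result like yours can arise in two ways. The chemokines may be irrelevant, or the cells may move best at normal levels, in which case heavy blockade swaps too much signal for too little. One high dose cannot separate these, so try removing just the excess before changing targets.

Start by calculating 1 − control/treated for each chemokine. Yours comes to about two thirds. Treat that as an untested way to rank batches, since it does not translate into an antibody concentration.

Next, titrate on the scratches themselves, because a datasheet cannot tell you what restores migration. Include zero and halve repeatedly from 10 µg/mL to below 0.125 µg/mL. Test each antibody and the mixture, which may need less of each. Above all, run every dose in unstimulated medium too, as that reveals whether your fibroblasts need the baseline. Give both media isotype wells matched for total IgG, and add a serum positive control.

Using percentage closure, score rescue as (stimulated with antibody − stimulated with isotype)/(unstimulated with isotype − stimulated with isotype). Two equally slow antibody groups do not count as a rescue. Pick the smallest dose scoring close to one that leaves unstimulated wells at normal speed. Repeat it and the doses on either side with independent batches, and titrate again if chemokine levels or the readout change.

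Rescue that fades at higher doses, with slowed controls and inert isotype, suggests over-neutralization. If controls slow but nothing rescues, go lower and fill in the gaps. If full blockade leaves controls untouched, your original test was reasonable and other mediators deserve attention.

This idea is inferred from limited trophoblast work that did not exclude nonspecific antibody effects, and it may not hold in tendon. Check by adding graded recombinant equine chemokines to unstimulated medium and seeing whether closure falls at your stimulated concentrations.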